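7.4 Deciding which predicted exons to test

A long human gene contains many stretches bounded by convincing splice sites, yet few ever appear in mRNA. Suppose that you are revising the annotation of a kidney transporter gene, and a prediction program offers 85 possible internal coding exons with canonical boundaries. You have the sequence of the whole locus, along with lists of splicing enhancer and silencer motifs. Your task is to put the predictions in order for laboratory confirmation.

Judge each prediction against its own neighboring intron sequence. Real exons tend to carry more enhancers and fewer silencers than their flanks, whereas most pseudo-exons resemble theirs. Counting only within the candidate overrates those in uniformly favorable regions and misses those that stand out locally. The comparison helps most for silencers.

Use hexamer lists pooled from several sources, and treat enhancers and silencers separately.

1. Take the candidate's sense strand and remove 3 nucleotides from each end.
2. Collect 100 intronic nucleotides per side, leaving out the 20 just upstream and the 6 just downstream, where splice signals bias composition. Flag exons under 46 nucleotides or introns under 126 as beyond the established range.
3. Scan the three segments separately and mark each position covered by a motif, counting overlaps once.
4. Calculate the marked fraction of the exon, De, and of the pooled flanks, Di.
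5. Calculate the exonic relative abundance, (De − Di) / max(De, Di), assigning zero if both fractions are zero.

Check your code on known exons, which should average roughly +0.25 for enhancers and −0.4 for silencers. Repeat-free pseudo-exons with good splice sites should average near zero. Tune cutoffs by cross-validation, beginning with enhancer scores above +0.14 and silencer scores below −0.22. For one ranking, try logistic regression on both scores and splice-site strength. This combination is untested, so compare it with exon-only scoring on held-out data.

Antisense Alu elements are silencer-poor even when unspliced, so compare candidates overlapping them with Alu pseudo-exons. Young or rarely included exons stand out less, and a weak score does not exclude them.

Expect either score to misclassify roughly three in ten candidates in a balanced set, possibly more, since the motif lists derive partly from known exons. Support comes mainly from ancient human coding exons, and the calculation does not suit terminal exons or variable boundaries.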